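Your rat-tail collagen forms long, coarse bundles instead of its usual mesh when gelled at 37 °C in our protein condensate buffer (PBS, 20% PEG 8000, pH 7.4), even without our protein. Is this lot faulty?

The lot is probably fine, and the likely cause is the 20% PEG 8000. At that concentration, the PEG coils nominally fill the whole solution (roughly 100% fractional volume occupancy). That much crowding pushes collagen molecules and fibrils together, producing long, thick bundles at 37 °C without any other protein.

To check, gel the same lot in PBS with 0, 2, 5, 10 and 20% PEG, keeping collagen concentration, pH and temperature constant. A normal mesh without PEG clears the lot.

The fix depends on what your experiment needs:

- For condensates within a normal mesh, I would gel the collagen in PBS at 37 °C for 30 to 60 minutes, equilibrate with several changes of condensate buffer, and add the protein last. Use a thin, anchored gel and check for shrinkage.
- If everything must be mixed together, find the lowest PEG concentration that still gives condensates. More protein or less salt often reduces the requirement, although salt also affects collagen assembly.
- If those conditions don't overlap, try a larger PEG, Ficoll 70 or dextran, rechecking both the mesh and the condensates. PEG of 35 to 1000 kDa at the same occupancy (much less by weight) should give shorter, thinner fibers as its size rises, though still coarser than without PEG.

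When mixing, add PEG last to cold, neutralized collagen and blend promptly to avoid concentrated pockets. Cloudiness while still on ice suggests aggregation before gelation.

If the PEG-free control also bundles, check its final pH and whether the stock has been frozen or left warm. If both are fine, send technical support the lot number and images.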